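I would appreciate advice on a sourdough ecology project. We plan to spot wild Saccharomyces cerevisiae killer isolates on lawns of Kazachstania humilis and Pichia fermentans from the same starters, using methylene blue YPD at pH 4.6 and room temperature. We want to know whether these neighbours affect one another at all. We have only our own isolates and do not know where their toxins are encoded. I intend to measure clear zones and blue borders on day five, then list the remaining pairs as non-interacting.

Keep the plates after your day-five reading and score white rings separately, starting with a look every two days for two weeks. Clearing and stain reveal only inhibition and death. On Kodamaea ohmeri LESF 1474, the S. cerevisiae strain DSM-70459, which makes the toxin Klus, causes a late white halo enriched in elongated cells with no detectable killing. That has not been established for your species, but if it applies, your list would include pairs that do interact.

If a ring develops, count elongated and normal cells from it and from distant lawn on replicate plates. Compare survival by spreading 100 µL of each sample at 1,000 cells/mL on YPD and counting colonies three days later.

Then check the producer for a satellite RNA, since curing cannot remove chromosomal toxin genes. If it has one, first try growth on YPD with 5.0 µM cycloheximide, which cures the Klus strain. Confirm loss of the RNA and of killing, and spot parent and derivative together. Call the ring satellite-dependent only if it disappears.

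List blank pairs as "no killing or halo by day N; cell shape not assessed."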